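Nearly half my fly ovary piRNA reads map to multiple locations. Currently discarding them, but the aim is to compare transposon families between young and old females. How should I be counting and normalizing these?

Keep the multimappers and count at the family level. Most are ambiguous between copies of the same family, so discarding them selectively removes signal from the young, high-copy elements you probably care about most.

After trimming, remove rRNA, tRNA, snRNA, snoRNA and miRNA reads, saving the miRNA counts, and keep 23 to 29 nt reads. Watch for the abundant 30 nt 2S rRNA and its fragments. Map to Drosophila transposon consensus sequences with Bowtie 1, allowing up to three mismatches and reporting all best hits (-v 3 -a --best --strata). Count each read once per family, split it equally if families tie, and keep sense and antisense separate. Alternatively, map to the genome with up to one mismatch, weight each hit by one over the number of locations, and sum by RepeatMasker family. That captures old, diverged copies better. Reserve unique mappers for questions about particular clusters, such as 42AB or flamenco.

For normalization, I'd use the miRNAs, because scaling to total piRNAs would hide a global change with age. Estimate DESeq2 size factors from the miRNA counts and apply them to the rounded family counts, with at least three biological replicates per age. Then repeat with size factors from the families themselves, which asks which families change relative to the rest. If everything shifts together only under miRNA scaling, the miRNAs might be what changed, so check against hairpin-derived endo-siRNAs. In future libraries, spike-ins added per ovary pair or per microgram of RNA give you an independent reference.

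The main biological trap is that old ovaries have a different mix of egg chamber stages. Compare germline-dominated families with somatic ones such as gypsy and ZAM, since a wholesale shift between those groups may reflect composition. For your top families, check the 10 nt ping-pong overlap and measure transposon mRNA by qPCR. Fewer antisense piRNAs alongside more transcript is much better evidence of weakened silencing than either alone.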